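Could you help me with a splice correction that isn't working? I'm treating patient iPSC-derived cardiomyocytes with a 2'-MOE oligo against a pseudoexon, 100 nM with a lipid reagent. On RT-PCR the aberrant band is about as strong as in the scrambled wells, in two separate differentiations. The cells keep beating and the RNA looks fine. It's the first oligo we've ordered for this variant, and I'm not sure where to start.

Most likely the oligo misses a useful site, as first designs often do, but poor delivery to cardiomyocytes looks identical.

1. Check delivery with a MALAT1 gapmer under the same conditions. If knockdown is poor at 48 hours, try electroporation or, with a phosphorothioate backbone, free uptake at 1 to 10 µM for a week.
2. If delivery works, tile five to ten oligos across the pseudoexon's predicted enhancers and splice sites, matching the patient's allele. Screen at 25 to 200 nM, using a HEK293T minigene if cells are scarce.
3. If you harvested at 24 hours, try 72 so existing transcript can clear. Use fewer PCR cycles and quantify both junctions.

Also confirm that your oligo is uniformly MOE, since a gapmer would degrade the transcript instead.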